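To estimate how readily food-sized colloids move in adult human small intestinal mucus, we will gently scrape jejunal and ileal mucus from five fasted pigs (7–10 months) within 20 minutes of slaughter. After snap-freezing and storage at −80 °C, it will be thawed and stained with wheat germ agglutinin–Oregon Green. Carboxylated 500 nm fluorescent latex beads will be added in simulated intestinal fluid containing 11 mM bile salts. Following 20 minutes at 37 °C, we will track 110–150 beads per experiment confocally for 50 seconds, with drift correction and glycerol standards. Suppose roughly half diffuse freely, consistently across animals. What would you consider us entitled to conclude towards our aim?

The inference rests on scraped pig mucus standing in for the human layer. That would mislead if species or collection changed the mucin network enough to alter the passage of 500 nm beads.

There is little reason to expect so large a difference here. Pigs are omnivores with similar digestive physiology, and their small intestinal mucus, like ours, is a loose gel built on MUC2. At 7–10 months, the gut is well past its juvenile state. Fasting limits food debris, collection within 20 minutes limits degradation, and gentle scraping limits the cellular DNA that would thicken the gel. Snap-freezing largely preserves the network. Scraping does lose the layer's thickness and orientation, but over 50 seconds these beads explore only micrometres, so they report local structure that travels with the sample. The temperature and bile salts also reproduce the relevant conditions, including the negatively charged coating that reduces adhesion to mucin.

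You are entitled to conclude that this mucus is a heterogeneous, partly permeable barrier in which roughly half of the 500 nm anionic beads diffuse freely in the presence of bile salts, while the rest are hindered or trapped. This is a reasonable estimate for colloids of similar size and surface character in adult human small intestinal mucus. Report the mobile fraction and its diffusion coefficient, with variation among the five animals, as an approximate human estimate from a porcine model.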